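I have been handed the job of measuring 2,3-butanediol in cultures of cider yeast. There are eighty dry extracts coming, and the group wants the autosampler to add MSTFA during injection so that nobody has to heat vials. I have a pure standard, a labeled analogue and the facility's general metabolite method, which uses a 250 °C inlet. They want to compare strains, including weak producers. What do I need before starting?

That general method was written for samples that are already derivatized. Mine must react in the liner, and with MSTFA boiling at about 130 °C, I would probably blow the reagent out early and miss the weak producers.

Chloropropanols tend to respond best around 100 °C, so I will begin there. My diol may differ, and other labs report mixed outcomes, so I need four or so injections each at 70, 100, 130, 160 and 250 °C.

I also need a yardstick. I will heat standard with the same volume of MSTFA for an hour at 70 °C, without piercing the cap. Co-injection area over that area, adjusted for amount, is my apparent yield. I want it high and repeatable. Ratios to the analogue would look flat and tell me nothing.

A yield under half would not surprise me. I will try improving it by ramping from 60 to 250 °C at 2 °C/s with two minutes splitless. The analogue must go in before extraction, and my calibrants must be injected like the samples.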